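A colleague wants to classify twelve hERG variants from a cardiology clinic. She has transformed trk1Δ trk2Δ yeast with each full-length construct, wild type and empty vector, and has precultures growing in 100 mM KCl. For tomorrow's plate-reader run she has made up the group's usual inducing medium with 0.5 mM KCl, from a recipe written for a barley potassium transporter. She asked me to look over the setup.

First find the potassium level at which empty-vector cells begin to grow, and run the variants just below it. Her recipe suits an efficient transporter, but hERG takes up potassium so poorly that even wild type should stay flat at 0.5 mM. Expect rescue around 5–10 mM. She should grow both controls at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl, then choose the largest reproducible growth-rate difference with empty vector nearly flat. Not every lab sees the same rescue, so her own titration must decide.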